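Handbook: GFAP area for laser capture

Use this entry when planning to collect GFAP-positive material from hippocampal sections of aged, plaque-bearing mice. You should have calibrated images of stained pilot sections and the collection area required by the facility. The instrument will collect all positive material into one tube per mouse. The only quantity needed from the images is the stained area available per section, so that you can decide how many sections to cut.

Ordinary thresholding answers this question. Total coverage can mislead when it stands in for astrogliosis, since plaque-heavy mice can have less GFAP area than wildtype yet more in large clusters. That finding varies among labs and should be checked locally in any gliosis project. Here the area itself is what you need, however it is arranged.

1. Confirm the image scale, because the facility needs an absolute area.
2. Trace the hippocampus and exclude folds and tears, because they will not yield usable material.
3. Convert the images to 8-bit and use one threshold for the batch, so that positive staining means the same thing throughout.
4. View each mask over its original, because background counted as signal would inflate the expected yield.
5. Multiply the positive fraction by the traced area, keeping objects of all sizes, because they all go into the tube.
6. Average within each mouse, because yields can differ between animals. Divide the required area by that average, round up, and cut that many sections plus a few spares.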